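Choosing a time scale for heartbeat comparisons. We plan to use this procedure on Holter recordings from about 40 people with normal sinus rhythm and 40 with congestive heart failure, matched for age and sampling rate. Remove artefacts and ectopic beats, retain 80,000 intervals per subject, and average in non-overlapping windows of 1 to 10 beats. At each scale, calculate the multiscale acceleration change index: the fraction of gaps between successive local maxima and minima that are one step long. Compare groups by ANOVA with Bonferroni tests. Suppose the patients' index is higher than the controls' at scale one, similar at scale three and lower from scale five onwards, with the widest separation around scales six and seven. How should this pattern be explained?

Let's draw a zigzag, because that is what this index counts. Uncorrelated noise scores about 0.63, smooth trends score lower, and an oscillation scores highest when our window spans half its period.

Could averaging leave too few points? At scale seven we retain over 11,000, giving a sampling error of roughly 0.01 or less per person. That might swap six with seven, but it won't create the reversal. Faster heart rates in patients also shorten their windows, but a 20% difference would shift a peak by only about one scale.

We can therefore read the pattern physiologically. At scale one, healthy respiratory modulation produces runs lasting several beats, while patients' weak vagal modulation leaves small, erratic reversals and a higher index. Around scale three, breathing is being averaged away and the curves cross. At six or seven, alternation corresponds to a cycle of 12 to 14 beats, about ten seconds, which matches the baroreflex rhythm. Controls therefore zigzag, while patients, whose rhythm is blunted, follow slower trends. The best scale most likely reflects this particular oscillation, so we needn't invoke a general loss of complexity. We can check by replotting in seconds, expecting the widest separation near five.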